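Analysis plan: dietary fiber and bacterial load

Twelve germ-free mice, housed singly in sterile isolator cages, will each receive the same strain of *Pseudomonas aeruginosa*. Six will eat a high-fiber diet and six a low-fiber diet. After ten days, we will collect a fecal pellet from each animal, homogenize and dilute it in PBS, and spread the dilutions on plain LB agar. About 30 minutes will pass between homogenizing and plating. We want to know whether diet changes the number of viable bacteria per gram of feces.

The standard plate count suits this experiment. Handling in PBS becomes a concern when *P. aeruginosa* then goes onto LB agar containing triclosan. In that combination, living cells can fail to form colonies, to an extent that depends on strain and apparently on plating density. The remedy there is to process in LB broth or to select on Vogel–Bonner minimal agar. Our plates are plain LB, and half an hour in PBS does not by itself measurably lower counts. We will therefore keep both the buffer and the agar, and take the counts at face value.

1. We will collect each pellet into a preweighed sterile tube and record its mass. Tubes will be coded so that the person counting does not know the diet.
2. We will homogenize each pellet in 1 mL of PBS, alternating between diet groups as we work.
3. We will make tenfold dilutions by transferring 20 µL into 180 µL of PBS, mixing and changing tips at every step.
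4. We will spread 100 µL of several dilutions on plain LB, include a buffer-only plate as a sterility control, and incubate overnight at 37 °C.
5. We will count plates bearing roughly 30 to 300 colonies. As in any plate count, neighboring dilutions should differ about tenfold, and unfamiliar colony types will prompt a contamination check.
6. We will calculate CFU/g as colonies × dilution factor × homogenate mL ÷ (plated mL × pellet grams). If a sample yields no colonies, we will report it as below the detection limit, calculated from one colony on the least diluted plate.
7. We will compare log10 CFU/g between diets with Welch's t-test, using the mouse as the unit of analysis. The report will show every animal's value, along with the ratio of geometric means and its 95% confidence interval.

A difference between the groups can be read as a difference in viable fecal load.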